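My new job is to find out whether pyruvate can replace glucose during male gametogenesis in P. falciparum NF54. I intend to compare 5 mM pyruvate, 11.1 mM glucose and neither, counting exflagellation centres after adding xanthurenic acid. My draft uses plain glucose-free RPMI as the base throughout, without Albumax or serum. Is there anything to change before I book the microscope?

I must keep 0.1% human serum in the washes and activation medium. With none, even my glucose control would be erratic, leaving a blank pyruvate slide uninterpretable. That trace gives full exflagellation with glucose and none without, and it adds only about 5 µM glucose where a half-maximal response takes around 100 µM. If, as seems likely, the cells need something else in serum, this supplies enough, and if protein merely cushions them during handling, it serves equally well. I am adding 10 µL per 10 mL to all three arms.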